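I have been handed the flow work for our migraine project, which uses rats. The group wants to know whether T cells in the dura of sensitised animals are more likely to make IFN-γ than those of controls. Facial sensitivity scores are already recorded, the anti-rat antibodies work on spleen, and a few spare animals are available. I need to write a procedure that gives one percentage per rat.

My instinct is to make a suspension and stimulate that. In mouse dura, however, doing so reportedly kills substantially more cells than stimulating the intact sheet and digesting later. I cannot spare cells, since a quarter as many doubles my counting error, and selective death could shift the percentage itself.

So my draft starts with whole dura in RPMI, 10% serum and 10 mM HEPES, with 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A. After 4 hours in the CO₂ incubator, I will give it 30 minutes at 37°C in 2.5 mg/mL collagenase D and 125 µg/mL DNase I, then strain, wash and stain.

How far can I trust this? It is one group's unquantified experience in mice, and rats are my own extrapolation. Their dura is thicker, so reagents may penetrate less well. I will use the spares to compare the two sequences on viability, absolute live CD4+ numbers and IFN-γ above intact tissue given just brefeldin A. Then I will settle on one for the cohort.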